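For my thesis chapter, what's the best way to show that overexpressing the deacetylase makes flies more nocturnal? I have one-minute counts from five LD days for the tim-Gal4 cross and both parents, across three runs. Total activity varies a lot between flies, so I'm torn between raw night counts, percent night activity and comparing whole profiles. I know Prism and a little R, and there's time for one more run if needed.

Use percent night activity per fly as your main measure, and spend the spare run testing whether the shift is specific to the deacetylase. Even unrelated proteins driven by tim-Gal4 can change the day/night split, which parental controls and repeat runs can't reveal.

The percentage asks directly about nocturnality and adjusts for differences in total activity. Support it with the average profile and raw day and night counts, since it can rise through either more night activity or less day activity.

Drop the first day, exclude dead flies by a fixed rule, and calculate one value per fly across the remaining days. Plot those as dots coloured by run, with run means overlaid. In Prism, use two-way ANOVA with genotype and run as factors, followed by Dunnett's comparisons of the cross against each parent. It should differ from both in the same direction. Report the differences in percentage points with confidence intervals, and show that they hold in each run.

For the profiles, plot 30-minute bins as mean and SEM with the night shaded. There's no need to test every bin. Look at whether the extra activity spans the night or is just a delayed evening peak, and recalculate without the 30 minutes after each light transition to exclude startle responses. Say "more nocturnal" for an increased share, reserving "nocturnal" for over 50%.

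In the spare run, record your cross beside tim-Gal4 driving UAS-lacZ and UAS-luciferase, with all parental controls and matched backgrounds. Claim specificity only if yours also differs from both unrelated proteins by Tukey's test, and call it unresolved until then. Continue into constant darkness, which tests whether the shift needs light or reflects an altered period.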